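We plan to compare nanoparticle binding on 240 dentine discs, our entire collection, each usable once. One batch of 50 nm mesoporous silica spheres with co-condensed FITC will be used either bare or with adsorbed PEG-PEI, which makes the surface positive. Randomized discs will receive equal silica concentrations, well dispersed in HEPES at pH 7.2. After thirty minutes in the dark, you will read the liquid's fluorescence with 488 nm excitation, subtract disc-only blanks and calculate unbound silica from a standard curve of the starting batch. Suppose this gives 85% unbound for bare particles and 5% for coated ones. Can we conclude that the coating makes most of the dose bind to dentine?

I am measuring fluorescence lost from the liquid, so I need to ask how the coated signal could fall to 5% with little silica on the dentine. Randomization handles differences between discs, darkness handles bleaching, and disc-only blanks handle fluorescence released by dentine. Co-condensed dye should mostly stay put for thirty minutes, and leakage during incubation would make binding look smaller.

The standard curve is less secure, because it uses uncoated particles. Fluorescein responds to its local environment, which PEI changes even in buffer. A positive surface should raise the local pH and favor the bright form of the dye, although amines can also quench it. I cannot predict the net effect, but explaining the whole gap would take seventeenfold dimming. That seems a stretch, though a biased percentage is quite possible.

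What troubles me more is where else the particles can go. Glass and many plastics present negative surfaces, so the same coating that attracts particles to dentine can stick them to the vessel. At a low dose, the walls could take much of it. Phosphate and protein released by the disc could also bridge cationic particles into aggregates that settle, however good the initial dispersion. Both losses would selectively affect coated particles, so the 85% recovery of bare ones does not reassure me, and blanks without particles reveal neither. Running all 240 discs would reproduce the error precisely and leave none for resolving it.

I would not conclude that most of the dose binds dentine, since there is a real risk of counting other signal losses as binding. Before committing the collection, I would incubate both formulations in identical vessels without discs, reading each against its own fresh standards. I would then spend a few discs confirming that the missing silica can be recovered from rinsed dentine, by digestion and silicon analysis, and run the rest only if that accounts for most of the loss.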